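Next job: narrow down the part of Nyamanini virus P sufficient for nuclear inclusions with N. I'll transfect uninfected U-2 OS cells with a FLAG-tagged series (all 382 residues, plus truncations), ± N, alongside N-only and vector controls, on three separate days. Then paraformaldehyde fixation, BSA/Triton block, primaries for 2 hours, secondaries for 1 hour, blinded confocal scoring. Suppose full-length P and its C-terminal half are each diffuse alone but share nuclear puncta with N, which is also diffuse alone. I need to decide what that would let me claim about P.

The first thing to weigh is whether FLAG could be creating the behaviour, since every P construct carries it. It is acidic, and charge can influence condensation. To mislead you, though, it would have to confer N-dependent assembly on both full-length P and a fragment of about 190 residues, while leaving each diffuse alone. That is unlikely for an eight-residue epitope with no nuclear targeting or oligomerising function. It might shift the concentration at which puncta appear, but that wouldn't change your conclusion.

Overexpression or fixation can also produce puncta. Your singly transfected cells go through the same handling and stay diffuse, however, which argues against either protein simply aggregating. And because the cells are uninfected, there is no full-length viral P to build an inclusion that the fragment merely joins.

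You could therefore claim that the C-terminal half of P is sufficient, together with N, to form nuclear inclusions in U-2 OS cells without other viral components, and that the N-terminal half is dispensable for their formation in this assay. State the residue boundaries and that the constructs were FLAG-tagged. Calling the C-terminal half necessary would also require a construct lacking it to fail despite being expressed and reaching the nucleus. The images wouldn't establish direct binding, liquid behaviour or support of viral RNA synthesis, and host RNA or proteins may contribute. To narrow the region further, trim that half from each end.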